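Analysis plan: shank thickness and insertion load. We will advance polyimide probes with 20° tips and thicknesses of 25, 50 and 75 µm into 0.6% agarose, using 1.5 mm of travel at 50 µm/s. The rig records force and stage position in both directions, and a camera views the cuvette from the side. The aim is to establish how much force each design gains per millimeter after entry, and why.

Crack shape will be assigned before any averaging. Thin, sharp shanks usually advance a straight crack with little added force, while thicker ones can form branched cones and compress the gel. Slopes can differ by a factor of tens or more, and the 75 µm design may show both modes. A single regression on thickness would disguise that jump as a gradual trend.

Each insertion will therefore be filmed with DiI (2 mg/mL in ethanol) to mark cracks, allowing for a staining delay of seconds. We will also track actual penetration, which falls well short of travel when cones form. Trials that switch mode will be reported separately.

We will fit slopes before puncture (Ki) and afterward (Ke), then calculate φ = Ke/Ki. Values above about 0.3 will not establish cones without images, because friction also raises φ.

Friction will be assessed from withdrawal force and from lubricated repeats, also filmed. It can account for most of the load.

Because published results are mixed, we will first check in pilots whether slope follows crack shape in our gel.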